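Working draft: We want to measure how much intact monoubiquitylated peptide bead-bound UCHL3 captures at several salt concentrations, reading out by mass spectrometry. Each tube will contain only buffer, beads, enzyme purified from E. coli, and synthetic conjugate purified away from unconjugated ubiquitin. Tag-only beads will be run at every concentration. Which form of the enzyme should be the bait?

Comments: Sticking to the beads is covered by the tag-only controls. The customary choice, an inactive mutant, makes detection hinge on one idealised behaviour, and real cases that depart from it get scored as negative. Thus single-cell sequencing misses true deletions when every read must agree despite alignment errors. In lysates, UCHL3 C95A misses Ku80, which wild type recovers, probably because free ubiquitin takes the site.

Plugging needs a supply of free ubiquitin, and these tubes have none. E. coli makes none, the conjugate is purified, and dead enzyme won't release any. Use the conventional trap.

1. Immobilise C95A, since wild type would cleave the conjugate.
2. Incubate with equal amounts of conjugate at each salt concentration.
3. Wash, elute and quantify, subtracting the tag-only signal.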